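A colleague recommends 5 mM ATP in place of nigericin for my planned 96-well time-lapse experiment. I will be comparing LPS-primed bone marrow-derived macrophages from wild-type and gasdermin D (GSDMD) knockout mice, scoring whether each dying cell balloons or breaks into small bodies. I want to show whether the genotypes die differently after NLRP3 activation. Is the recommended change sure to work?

Yes, ATP has been shown to separate these genotypes by shape at that dose. Results are not uniform across labs, though, so confirm it on your first plate. The design follows from how each observation arises.

First, shape reflects the trigger as well as the genotype. Wild-type cells form GSDMD pores and balloon with either stimulus. Knockouts cleave caspase-8 and caspase-3 with either, yet look necrotic two hours after nigericin and form apoptotic bodies after ATP. With nigericin you can therefore lose the visible contrast altogether. So prime both genotypes with 100 ng/mL LPS for three hours, and compare 5 mM ATP, 20 µM nigericin and LPS alone.

Second, ATP can generate shrinkage and blebs without NLRP3. To attribute fragmentation to the inflammasome, you need ATP wells containing an NLRP3 inhibitor.

Third, apoptosis in a dish ends in swelling and lysis. You must therefore start imaging at stimulation and continue for several hours.

Fourth, a caspase-3/7 reporter turns on in both kinds of death, so the useful information is when it does so relative to membrane failure. Load it with 0.1 µg/mL propidium iodide (PI) two hours before the trigger, and take the lead as PI rise time minus reporter rise time. Expect about zero in wild-type populations, about an hour in ATP-treated knockouts, and little in nigericin-treated knockouts. Slow reporter entry could shorten the lead, so use it as support and never to exclude apoptosis.

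These points give the decision rule. No reporter signal with either trigger means you should troubleshoot priming and detection. Knockouts that shrink and turn positive well before PI under nigericin let you keep nigericin. Reporter-positive knockouts that balloon under nigericin but shrink under ATP, with lasting fragmentation prevented by the inhibitor, call for ATP. Anything else rules out shape scoring. Proceed with the trigger that passes, and state your conclusion for that trigger only.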